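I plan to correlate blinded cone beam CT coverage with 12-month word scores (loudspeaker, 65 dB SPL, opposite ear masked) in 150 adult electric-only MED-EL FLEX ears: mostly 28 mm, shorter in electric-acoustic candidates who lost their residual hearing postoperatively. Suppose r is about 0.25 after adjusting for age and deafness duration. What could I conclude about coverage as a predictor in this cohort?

I'll first put a size on the association. With 150 ears, an r of 0.25 has a 95% interval of roughly 0.09 to 0.39, and accounts for about 6% of the variance left after adjustment. If the residual standard deviation of word scores is roughly 20 percentage points, one standard deviation of coverage predicts five points, while prediction error falls only from 20 to about 19.4.

My main concern is that array length was chosen according to preoperative hearing, so low coverage partly identifies a different kind of patient. Suppose, roughly, that a fifth have short arrays, with coverage 15 points lower and a within-group standard deviation of seven. Group membership would then supply about 40% of the variance in coverage. To generate the whole correlation, that group would need to score about 20 points worse for reasons unrelated to coverage. Trauma or fibrosis accompanying their hearing loss could contribute, but that is a large penalty. Their better preoperative hearing would usually favour them, which could instead be hiding some benefit of coverage.

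I also wonder whether the test saturates or picks up acoustic hearing. Monosyllabic scores typically average roughly 50 to 65%, so few ears should reach the ceiling, and most improvement has happened by 12 months. With residual hearing lost and the opposite ear masked, acoustic help should be negligible.

I would conclude that greater coverage is a weak positive predictor of 12-month word scores in this cohort, beyond age and deafness duration, but adds too little to forecast an individual's result. It would not establish that a longer array improves scores. I would add preoperative hearing to the model and examine the 28 mm ears alone to see how far the association extends beyond array selection, expecting a less precise slope over their narrower range.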